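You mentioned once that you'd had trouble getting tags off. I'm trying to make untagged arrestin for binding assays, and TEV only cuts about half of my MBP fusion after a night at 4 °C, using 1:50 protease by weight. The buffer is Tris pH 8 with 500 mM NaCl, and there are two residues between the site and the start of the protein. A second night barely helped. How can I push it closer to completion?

A stall at half suggests that some fusion is aggregated, or that the short spacer leaves the site poorly accessible.

1. Run the digest on gel filtration. If uncut fusion is in the void, more TEV won't help. Cut only the nonaggregated fraction, and express at 16 to 18 °C next time.
2. If it isn't aggregated, try fresh TEV at 1:10 with 1 mM DTT and 0.5 mM EDTA, for three hours at 20 °C and then overnight cold. Lowering NaCl to 200 mM may help, but check on a small sample that arrestin stays soluble.
3. If it still stalls, add four to six flexible residues after the site.

Meanwhile, half may be enough. Heparin followed by gel filtration should separate the cleaved arrestin for your assays.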